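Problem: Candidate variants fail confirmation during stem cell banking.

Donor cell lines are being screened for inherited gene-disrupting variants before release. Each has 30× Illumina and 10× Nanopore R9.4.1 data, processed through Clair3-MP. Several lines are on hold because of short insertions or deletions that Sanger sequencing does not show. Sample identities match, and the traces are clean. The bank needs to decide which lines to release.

Likely cause: Shallow Nanopore evidence can obscure good Illumina calls, roughly tripling errors even with a suitably trained model. Indels in repeats suffer most.

Fix: Repeat the calling with Illumina alone, and reassess every line, including those that passed. Reserve joint calling with so little Nanopore for Illumina depths under about 15×.

Check: This effect varies between laboratories. Run both workflows on a depth-matched truth sample excluded from training, and restore joint calling only if its indel error, 1 − F1, is smaller.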